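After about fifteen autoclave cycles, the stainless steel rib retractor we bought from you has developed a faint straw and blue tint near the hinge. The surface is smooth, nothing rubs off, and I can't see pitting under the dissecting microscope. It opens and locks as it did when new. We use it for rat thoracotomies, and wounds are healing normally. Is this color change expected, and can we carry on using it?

Yes, that tint is expected, and you can carry on using the retractor. Repeated steam sterilization can slightly thicken the steel's protective oxide layer or leave a very thin mineral film, which reflects light as straw, blue or violet. With a smooth surface, no pitting and a normal action, the change is cosmetic and does not need polishing off.

Routine care is all it needs:

1. Wash it soon after surgery with a neutral pH instrument detergent, since dried blood and saline encourage corrosion. Avoid bleach and steel wool.
2. Rinse with distilled or deionized water and dry the hinge well.
3. Apply a steam-permeable instrument lubricant to the joint, then autoclave it unlocked with a full drying cycle.

The color may deepen with further cycles, which is also harmless. Take it out of use and contact us only if you find rough reddish-brown deposits, pits or cracks, or if the hinge binds or the lock slips.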